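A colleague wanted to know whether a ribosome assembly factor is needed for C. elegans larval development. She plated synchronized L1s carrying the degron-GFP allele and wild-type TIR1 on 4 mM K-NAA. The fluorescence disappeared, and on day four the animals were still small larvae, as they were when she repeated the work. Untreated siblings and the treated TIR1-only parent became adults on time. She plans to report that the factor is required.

Her conclusion is sound. Relying on one auxin becomes risky when the worms develop normally or show only a weak defect. IAA and K-NAA can give different phenotypes despite similar GFP loss, so such results need testing on each separately at 4 mM, with matched controls.

Her animals, however, arrested reproducibly, and the healthy controls show that neither the tag nor the compound alone explains it. Arrest on either auxin indicates a requirement, and even normal growth on IAA would not cancel it. She can report the finding as planned.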